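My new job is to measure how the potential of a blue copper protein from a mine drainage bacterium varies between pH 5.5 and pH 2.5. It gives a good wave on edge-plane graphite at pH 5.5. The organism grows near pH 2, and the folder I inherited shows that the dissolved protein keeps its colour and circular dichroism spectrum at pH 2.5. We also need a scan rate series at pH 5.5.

The natural first move is to take one film down to pH 2.5 and work back up. That could cost me everything after the first scan. Those spectra describe dissolved protein, and on graphite acid may inactivate it permanently, apparently by altering it while it stays attached. The evidence for this is narrow and some proteins cope, so I must measure this pairing's limit.

I will finish the scan rate series first. Then I will descend by half units, using a fresh film for each pH and returning it to 5.5. Recovery is the final baseline-subtracted peak area divided by the initial area. A control given identical swaps, all at 5.5, will show ordinary losses.

If recovery falls well below the control, I will retire that film, and I will take no midpoint from a collapsed wave. I will recheck the solution spectra, repeat under a dialysis membrane to prevent escape, and add salt to test for reversible electrostatics. Persistent loss with intact spectra would implicate the surface, and surface infrared could show whether protein remains.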